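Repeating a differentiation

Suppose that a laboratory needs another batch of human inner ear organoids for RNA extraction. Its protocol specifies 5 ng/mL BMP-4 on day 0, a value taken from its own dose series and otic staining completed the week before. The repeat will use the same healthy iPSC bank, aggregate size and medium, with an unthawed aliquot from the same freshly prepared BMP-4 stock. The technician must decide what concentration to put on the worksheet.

The worksheet should say 5 ng/mL. The dose comes into question when a laboratory first adopts the protocol or changes its BMP-4 lot or supplier, which reportedly can alter the requirement by as much as sixteenfold. In those circumstances, one runs a dose series and looks for an outer epithelium near 36 µm on day 3. Since experience varies from one laboratory to the next, the choice is then checked locally by staining for otic vesicles on day 21.

Here that work is already in hand. The aliquot comes from the very stock that was tested, and the cells and culture conditions match. It does not matter whether dose shifts originate in the protein preparation or in its reconstitution and storage, because none of these is changing. Another series would consume three weeks to answer a question that the laboratory's own staining has just answered.

The technician should record the lot number, thaw the aliquot in the usual way and set up the batch at the existing concentration.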